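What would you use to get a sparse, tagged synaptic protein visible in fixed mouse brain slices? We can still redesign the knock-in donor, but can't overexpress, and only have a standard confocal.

I would knock in a spaghetti monster tag, such as smFP-HA or smFP-V5, and stain it with a good primary and a bright secondary. These carry about ten epitopes on a non-fluorescent GFP scaffold, giving much more signal per molecule at endogenous expression levels, and they work well in brain slices.

The tag is roughly 40 kDa, so put it on a short flexible linker at a site known to tolerate GFP, if there is one. Avoid signal peptides and binding motifs, particularly a C-terminal PDZ ligand. Check expression and localisation in cultured neurons before committing to mice. If the protein or donor cannot accommodate it, use 3xHA or 3xV5. An ALFA tag with a labelled nanobody is useful when penetration is limiting, though it gives less amplification.

Perfuse with 4% paraformaldehyde, postfix for only one to two hours, and cut 40 to 50 µm sections. Block in 5% normal serum with 0.3% Triton X-100, then incubate floating sections in primary for 24 to 48 hours at 4°C, starting around 1:500. Rabbit anti-HA is a good choice because it avoids background from endogenous mouse IgG. Follow with a highly cross-adsorbed Alexa Fluor 647 secondary at 1:500 for two to four hours at room temperature, since tissue autofluorescence is lower in the far red.

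Image near the section surface with a 60x or 63x oil objective, a pinhole of one Airy unit, roughly 80 nm pixels and 0.3 µm steps. Include a synaptic marker such as Homer1, gephyrin or Bassoon, and process wild-type tissue identically, because sparse real puncta look much like antibody specks.

If the signal is weak, try lighter fixation or antigen retrieval in citrate at pH 6 and 80°C for 30 minutes, as crowded synapses often mask epitopes. After that I would use tyramide amplification, which helps detect very scarce protein but enlarges puncta and makes intensities less quantitative.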